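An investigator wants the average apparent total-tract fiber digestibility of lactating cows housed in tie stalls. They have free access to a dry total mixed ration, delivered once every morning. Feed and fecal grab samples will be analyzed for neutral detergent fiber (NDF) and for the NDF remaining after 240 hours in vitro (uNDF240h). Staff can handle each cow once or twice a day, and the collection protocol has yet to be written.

**1. What would most people try first, and why does it fall short?**

Most would collect during morning chores and repeat this over several days. However, fecal uNDF240h follows a daily cycle, probably because eating and rumination move digesta unevenly. It changes proportionally more than fecal NDF, so calculated digestibility rises and falls with it. Both tend to be lowest 0–4 hours after feeding and near their maximum at about 12 hours, often staying high overnight. Morning chores catch the trough each time, and extra cows or days simply repeat the bias. Allow for roughly one to three percentage points, but do not use that loose estimate as a correction.

**2. How should the investigator collect and calculate?**

First, record feed delivery as hour 0. If one daily visit is possible, collect at about hour 8. If two are possible, collect at hours 12 and 24, the latter at the next delivery. Repeat for three days and sample the ration over the same period. Dry and analyze the samples, then use dry matter concentrations:

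NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Finally, average the results within each cow. In the paired schedule, the high and low values roughly offset each other, and their difference approximates the daily range.

**3. How can the investigator tell whether the schedule works?**

For several cows, also collect every 2–3 hours around the clock and pool equal dry weights by cow. Subtract each cow's composite result from her shortcut result. If the differences consistently share a sign, change the time. This check matters because the supporting evidence is slim and has not been verified against total fecal collection. With silage, evening or repeated feeding, bunk competition, or early lactation, measure the daily curve before selecting any hours.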